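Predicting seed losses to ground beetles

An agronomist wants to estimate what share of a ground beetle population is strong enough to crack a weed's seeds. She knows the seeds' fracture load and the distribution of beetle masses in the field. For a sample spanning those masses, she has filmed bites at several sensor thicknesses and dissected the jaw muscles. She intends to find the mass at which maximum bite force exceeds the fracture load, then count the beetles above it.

When many beetles lie near the cutoff, a modest error in the force-mass line reclassifies a large share of them. Adjusting every bite with one force-angle curve can introduce such an error. Small beetles open further on the sensor, yet may also be built to bite hardest there, so the adjustment may boost the wrong animals.

Begin with forces standardised for direction and leverage. For every size class, use the dissections to model how fibre stretch, pennation and lever ratio change force as the jaw opens. Fit that class's angle of optimal fibre length to its bites by nonlinear least squares, and examine these angles against mass before merging classes.

Next calculate f, the modelled force at the recorded angle divided by that curve's maximum. Fit log(force/f) = a + b log M, where M is mass. For fracture load S, the cutoff satisfies log M = (log S − a)/b. The share above it is an upper estimate, because seeds may impose unfavourable gapes.

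Size-dependent optima rest on evidence from one ant species. Recalculate without poorly sampled classes to see whether the prediction holds.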